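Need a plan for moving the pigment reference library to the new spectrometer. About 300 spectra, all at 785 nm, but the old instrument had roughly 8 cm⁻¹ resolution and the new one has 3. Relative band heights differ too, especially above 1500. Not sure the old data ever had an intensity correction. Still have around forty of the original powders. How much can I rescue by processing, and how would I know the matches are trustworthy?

Most of the library should be usable for identification, although the lost resolution is unrecoverable.

Calibrate the new instrument's shift with polystyrene and its intensity with NIST SRM 2241, then remeasure all forty powders at low power. Broaden copies with a Gaussian of about 7.4 cm⁻¹ FWHM, align the axes and subtract baselines consistently. Using thirty powders, fit a smooth curve to the new-to-old band area ratios, allowing each pair its own scale. Applying this to the old library makes its correction history irrelevant, provided it was consistent.

Search the other ten, similarly broadened, against all 300. Trust matching if the correct pigments clearly beat their closest lookalikes. If intensities remain erratic, match on peak positions. Keep the originals, label converted entries, and replace ambiguous ones first.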